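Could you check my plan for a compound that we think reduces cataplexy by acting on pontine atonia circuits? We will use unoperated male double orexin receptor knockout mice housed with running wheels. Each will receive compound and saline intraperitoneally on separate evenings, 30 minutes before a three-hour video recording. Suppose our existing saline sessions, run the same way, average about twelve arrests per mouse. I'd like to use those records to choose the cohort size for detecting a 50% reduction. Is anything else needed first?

Your doses go into the peritoneal cavity, and arrests stay frequent enough after intraperitoneal saline for suppression to be detected. The preparation that can nearly abolish them in these mice is a pontine cannula combined with vehicle infusion shortly before recording. Your compound may act in the pons, but you are implanting and infusing nothing there. An ordinary saline-controlled crossover is right.

1. Take the planning rate straight from your saline records, without a discount. Halving twelve arrests gives a target difference, d, of six per session.

2. Estimate s, the standard deviation of within-mouse differences between sessions. Repeated saline nights provide a starting value. Allow somewhat more, because mice may differ in their response to the compound.

3. For 80% power at a two-sided 5% level, use approximately n = 8 × (s/d)² + 2. If s were six, for example, you would need about ten mice. Confirm this with a paired power calculation, and add your usual allowance for lost recordings.

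4. Randomly assign half the animals to receive compound first and half to receive saline first. Separate the sessions by enough time for the compound and its effects to wear off.

5. Keep injection volume, handling, wheel access and timing relative to lights-off the same on both evenings. Match the conditions of your existing records so that their rate remains applicable.

6. Have someone unaware of treatment score the videos against a definition of an arrest fixed in advance. Score wheel running as well, since a sedated mouse may have fewer arrests without any specific benefit.

7. Compare each animal with itself, using a paired analysis or a count model that accounts for mouse and session order. Report the effect with its confidence interval.

You need no additional pilot. Calculate the cohort from the saline data you have and run the crossover.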